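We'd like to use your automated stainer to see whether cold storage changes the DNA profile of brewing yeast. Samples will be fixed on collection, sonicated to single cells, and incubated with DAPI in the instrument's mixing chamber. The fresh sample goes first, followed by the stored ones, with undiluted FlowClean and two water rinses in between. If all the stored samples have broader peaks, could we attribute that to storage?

Clumping is what people usually blame for broad yeast peaks, but your sonication deals with it.

I'd look instead at the chamber's history. Where a reaction vessel is chemically cleaned between uses, traces of the cleaning agent can become an ingredient in the next reaction. Your fresh yeast would enter before the first wash, whereas every stored sample would come after a dose of protease and detergent. Any harm from those would look exactly like an effect of storage.

With bacteria, neat and 10% FlowClean can change DAPI fingerprints in spite of two rinses, probably because droplets persist into the incubation. Yeast have different walls and our stainer has different plumbing, so here it is only a suspicion, but your design couldn't exclude it.

Let's start from 1% FlowClean in ultrapure water, with both rinses retained. That leaves bacterial patterns intact, and full strength removes bacteria little better than water anyway. Please send one large fixed batch first, so that we can compare repeated runs using that wash with water-only washing and with manual staining. If the wash is harmless, all three should agree within replicate variation. We'll also alternate yeast and water blanks for about ten pairs, since the 1–4% carryover expected of bacteria may not hold for yeast. Then we can run your samples in shuffled order.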